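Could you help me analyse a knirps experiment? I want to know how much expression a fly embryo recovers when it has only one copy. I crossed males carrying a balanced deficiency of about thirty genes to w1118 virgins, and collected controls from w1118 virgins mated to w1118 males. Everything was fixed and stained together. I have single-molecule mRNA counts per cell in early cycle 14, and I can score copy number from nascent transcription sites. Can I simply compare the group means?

Yes, you can. The time to distrust that comparison is when the mothers carry the deficiency. Losing one copy of many genes can alter their eggs and raise expression of even a zygotic gene, so partial compensation may look complete. Your deficiency came through the males, and both groups have w1118 mothers. Maternal genotype is already matched, and you can estimate compensation from the slides you have.

1. Assign copy number to each embryo. Inspect many expressing nuclei, because a two-copy nucleus does not always have both sites active. Only about half the offspring of your deficiency males will inherit the deletion, so the cross alone does not tell you an embryo's genotype.

2. Keep the same narrow age window in both groups, and measure the same part of the knirps domain. Expression changes quickly during cycle 14, so a difference in age could pass for a dosage response.

3. Apply the same spot detection rules throughout, then average the counts per cell within each embryo. Each embryo should contribute one value, since its cells are not independent replicates.

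4. Calculate R as the mean of the one-copy embryos divided by the mean of the two-copy controls.

5. Convert that to the fraction of lost expression recovered, which is 2R − 1. A ratio of 0.5 means no recovery, and a ratio of 1 means full recovery.

6. Resample embryos with replacement within each group a few thousand times, recalculating R each time. Take the 2.5th and 97.5th percentiles as your interval, and convert both limits with the same formula.

An interval for R lying wholly between 0.5 and 1 supports partial compensation. If it includes 0.5, you have not established any, and if it sits tightly around 1, compensation is close to complete. Report the estimate, its interval and the embryo numbers, and write out both crosses so readers can see which parent supplied the deficiency.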